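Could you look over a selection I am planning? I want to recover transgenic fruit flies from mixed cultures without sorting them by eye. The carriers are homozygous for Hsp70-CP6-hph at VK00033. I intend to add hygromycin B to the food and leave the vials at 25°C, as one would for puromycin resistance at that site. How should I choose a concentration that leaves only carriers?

Choose it in heat-shocked vials, because these flies need heat during development to withstand selection. Puromycin is a misleading guide. Its marker, like those for G418 and blasticidin, works from uninduced Hsp70 at VK00033, whereas unheated hph carriers can die with the flies you meant to remove.

Start the cultures on drug food at 25°C. A day later, give them 30 minutes in a 37°C bath, with the top quarter of each vial above water to help the parents survive. Return them to 25°C and repeat every second day for a week. Then clear the parents and allow two more weeks.

Run this first with carriers and matched non-carriers, on solvent alone and on doses spanning at least 35 to 65 µg/mL. Pick the lowest that leaves no non-carriers and barely changes carrier survival relative to heated solvent vials.

For future constructs, prefer nptII with 350 µg/mL G418 and no heat, and test each new insertion with and without heat. For your present line, heat both the titration and the selection.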